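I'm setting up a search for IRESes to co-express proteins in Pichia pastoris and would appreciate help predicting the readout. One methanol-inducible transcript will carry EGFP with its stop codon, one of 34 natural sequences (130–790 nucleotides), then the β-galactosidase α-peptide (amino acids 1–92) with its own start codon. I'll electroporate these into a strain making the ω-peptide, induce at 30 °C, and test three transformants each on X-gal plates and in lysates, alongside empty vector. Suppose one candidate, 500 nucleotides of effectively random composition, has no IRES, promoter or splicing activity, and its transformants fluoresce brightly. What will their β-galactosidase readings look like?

Bright fluorescence tells you that the transcript is made and its first cistron is translated, so the question is whether ribosomes can reach the α-peptide some other way.

One route is readthrough of the EGFP stop codon, since α-peptide fusions can complement. However, readthrough is typically around a percent or less, and the ribosome would then have to cross about 166 random codons. You would expect about eight further stops in that frame, with only about a 1 in 3,000 chance of none, and the α-peptide would also have to be in frame. That could matter for a short, open insert, but it is negligible here.

Reinitiation or leaky scanning is similarly unpromising. Yeast ribosomes rarely resume scanning after an ORF as long as EGFP, and your insert should contain roughly eight AUGs to intercept any that do.

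You should therefore see β-galactosidase readings at or very near empty-vector background in all three transformants, with white colonies on X-gal and essentially baseline lysate activity. The ω-peptide is inactive alone, and Pichia has no appreciable β-galactosidase activity of its own. Judge any faint tint after long incubation against the empty vector on the same plate. This candidate will be a true negative and a useful spacer control for the others.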